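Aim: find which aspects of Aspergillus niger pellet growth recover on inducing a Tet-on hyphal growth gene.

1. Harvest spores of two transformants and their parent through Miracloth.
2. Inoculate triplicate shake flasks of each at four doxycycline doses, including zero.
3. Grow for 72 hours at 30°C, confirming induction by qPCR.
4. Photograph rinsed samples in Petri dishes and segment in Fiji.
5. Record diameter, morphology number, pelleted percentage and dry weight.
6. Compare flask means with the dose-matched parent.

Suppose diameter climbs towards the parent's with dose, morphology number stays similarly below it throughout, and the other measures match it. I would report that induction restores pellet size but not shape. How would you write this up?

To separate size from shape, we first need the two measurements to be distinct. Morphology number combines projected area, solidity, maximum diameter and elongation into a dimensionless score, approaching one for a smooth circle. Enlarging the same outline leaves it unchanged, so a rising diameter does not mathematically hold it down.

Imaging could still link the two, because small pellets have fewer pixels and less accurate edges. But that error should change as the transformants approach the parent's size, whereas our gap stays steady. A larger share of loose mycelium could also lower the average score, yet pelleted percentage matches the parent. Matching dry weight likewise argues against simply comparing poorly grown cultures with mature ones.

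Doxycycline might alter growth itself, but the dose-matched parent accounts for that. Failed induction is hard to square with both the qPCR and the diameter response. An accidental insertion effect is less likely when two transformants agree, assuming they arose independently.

The size result therefore looks secure. The negative half of the claim needs something more: if shape did improve, would our score necessarily rise? It merges two separate properties, how elongated a pellet is and how fully it fills its convex outline. Becoming rounder raises it, while gaining protrusions lowers it. A steady value could mean that neither changed, or that both changed and offset each other.

We have reason to take the second reading seriously, because we are inducing hyphal growth, and hyphae form the pellet's edge. If normal growth returns over only parts of the surface, the resulting tufts would lower solidity even as the pellet's proportions approach the parent's. We would then be reporting no shape rescue when two signs of recovery had cancelled. This is only a risk so far, but it bears directly on our aim, and the photographs needed to test it are already part of the plan.

We should report the diameter recovery and leave out "but not shape" until we have split the score. We will plot flask means of aspect ratio and solidity across all four doses against the matched parent, and look at the pellet margins to distinguish outgrowth from damage or segmentation errors. Rounder pellets with healthy, uneven outgrowth would be written up as partial recovery of shape, with the remaining defects stated.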